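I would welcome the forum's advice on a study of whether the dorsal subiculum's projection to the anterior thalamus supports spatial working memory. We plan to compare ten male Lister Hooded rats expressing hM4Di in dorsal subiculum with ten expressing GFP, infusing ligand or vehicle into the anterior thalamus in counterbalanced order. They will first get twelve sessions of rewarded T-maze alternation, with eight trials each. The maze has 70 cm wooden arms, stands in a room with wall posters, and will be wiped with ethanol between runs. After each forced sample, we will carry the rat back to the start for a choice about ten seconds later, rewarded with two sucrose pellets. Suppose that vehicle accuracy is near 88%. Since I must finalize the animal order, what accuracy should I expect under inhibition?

Should I expect a fall toward chance? Anterior thalamic lesions badly impair alternation, but terminal inhibition only partly suppresses one input, sparing others, including the mammillary route. A large fall requires that the task leave the rat no alternative.

Does it? Carrying the rat back may disturb its sense of its last turn, but the start, posters and arms all stay put. After only ten seconds, it could alternate by place, by direction or by avoiding the arm it just marked.

Doesn't the ethanol remove that mark? I can't assume so. Wood is porous, and a quick wipe may leave scent behind. If only the visited arm is wiped between sample and choice, the ethanol itself could label it. Twelve training sessions give ample opportunity to learn such cues, so a rat with impaired spatial memory might still choose correctly.

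Could the infusion create a deficit instead? Vehicle sessions control for handling and fluid, the GFP group controls for ligand effects, and counterbalancing covers order. Is 88% too high to reveal a loss? No, there is plenty of room above the 50% chance level.

Would more rats help? They would sharpen the estimate, but would not expose a deficit that another strategy conceals. For that, I need local cues to stop agreeing with room cues.

What do I expect, then? On the task as written, I predict about 85% under inhibition, probably indistinguishable from vehicle. That figure is a judgment, and I am only moderately confident of it. I would order the twenty rats as planned, with one change: make the primary test trials on which the maze is rotated, or its arms exchanged, between sample and choice, rewarding alternation in room coordinates and matching the delay on standard trials. If the projection matters, I expect the deficit to appear there.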